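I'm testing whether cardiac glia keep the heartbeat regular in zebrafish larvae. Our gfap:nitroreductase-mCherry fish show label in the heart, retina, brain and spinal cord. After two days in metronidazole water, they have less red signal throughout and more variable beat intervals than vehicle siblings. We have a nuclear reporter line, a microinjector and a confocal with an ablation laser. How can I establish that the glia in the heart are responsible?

Keep your line, but inject the metronidazole into the caudal vein. Your bath hits central glia as well, which could itself disturb rhythm. The vein drains to the heart, and injection can deplete cardiac cells without a detectable retinal change.

You may hear that injected concentration × injected volume / body volume gives roughly a hundredfold dilution, too weak to work. That average can underestimate what the heart sees before the bolus disperses. You may also hear that metronidazole enters the brain, but entering is different from arriving at a lethal dose. First-pass exposure is the plausible, though unmeasured, explanation for the selectivity.

1. Cross in your nuclear reporter so that you can count cells as well as measure brightness.

2. Inject drug or matched vehicle during days 3 to 5, remembering that cardiac glia appear around day 4. Pilot several doses and single versus daily injections. Choose the lowest exposure that depletes the heart.

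3. Image heart and retina on day 6. Subtract background, then calculate loss for each as 1 − treated mean / vehicle mean. You want a clear cardiac drop with little retinal change. If both fall, lower the dose.

4. Begin with about eight larvae per group for the heart. Showing retinal sparing takes more, roughly 16 × (standard deviation / smallest important difference)² per group. If your standard deviation is one and a half times that difference, you need 36. Check that the retinal confidence interval excludes unacceptable loss.

5. In separate larvae, remove the same cardiac cells by laser, with a separate control group. If both methods disturb rhythm similarly, drug toxicity and brain damage become unlikely explanations.

Support for this route comes from one driver in young larvae, with no established percentage loss, and partial retinal loss remains possible. Inspect the brain, spinal cord and gut directly before calling them spared. Don't assume it carries over to older fish or more sensitive nitroreductase variants.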